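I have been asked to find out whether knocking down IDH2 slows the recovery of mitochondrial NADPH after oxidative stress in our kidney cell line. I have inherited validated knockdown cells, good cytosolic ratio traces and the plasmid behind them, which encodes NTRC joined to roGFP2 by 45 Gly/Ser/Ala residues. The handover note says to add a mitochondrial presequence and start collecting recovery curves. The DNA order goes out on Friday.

My curves will only describe mitochondria if the sensor gets there, and those cytosolic traces say nothing about import. That 45-residue linker can leave it glowing outside, so I could mistake cytosolic recovery for matrix recovery. I'll shorten it to 30 residues, which should preserve the NADPH response, and use the ordinary cytochrome c oxidase subunit 8 presequence. Stronger presequences and new compositions can wait. Support for this is only qualitative, so I'll order both lengths with that presequence and check localization against a mitochondrial marker, then sensing, before comparing knockdowns.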